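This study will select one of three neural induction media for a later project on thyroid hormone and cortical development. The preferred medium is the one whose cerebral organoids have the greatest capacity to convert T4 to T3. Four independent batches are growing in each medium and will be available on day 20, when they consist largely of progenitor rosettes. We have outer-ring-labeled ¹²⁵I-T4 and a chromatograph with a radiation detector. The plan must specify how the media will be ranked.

Rank the media by deiodinase-2 activity in organoid sonicates, with unlabeled T3 added to protect the product from deiodinase-3. Culture supernatants could make all three look inactive, because young organoids can contain active enzyme without releasing detectable T3. Retention by precursors is a possible but untested explanation.

Several pools per batch will be harvested on exactly day 20, since activity rises steeply with age. Washed pools will be sonicated on ice in 0.1 M phosphate, 1 mM EDTA, and 0.25 M sucrose. After a protein aliquot is reserved, dithiothreitol will be added to 20 mM.

Each 200 µL reaction will contain 50–100 µg protein, 100,000 cpm freshly purified tracer, 2 nM T4, and 10 nM unlabeled T3. After 1–3 hours at 37°C, whole reactions and tissue-free blanks will be extracted with two volumes of cold methanol and chromatographed. A pilot must establish linearity and under 20% T4 consumption.

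Activity equals 2 × blank-subtracted T3 fraction × total pmol T4 ÷ (mg protein × hours). Each batch will contribute one mean to the ranking.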